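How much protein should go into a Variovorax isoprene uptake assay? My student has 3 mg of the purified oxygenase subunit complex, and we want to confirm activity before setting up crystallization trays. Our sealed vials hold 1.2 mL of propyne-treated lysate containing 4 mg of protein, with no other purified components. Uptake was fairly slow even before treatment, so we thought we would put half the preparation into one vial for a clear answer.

Spread that 1.5 mg over four vials containing 0.1, 0.2, 0.4 and 0.8 mg, and compare them with treated lysate alone. The starting estimate is 0.1 × lysate protein mass, or 0.4 mg for you. Just 2.5 times that can fail to restore uptake, probably because excess oxygenase leaves the lysate's scarce partner proteins stranded in incomplete complexes. Your single large addition could thus make a healthy preparation seem lifeless. The estimate is only loosely established, so see where your own rates peak, and try smaller amounts if every vial stays flat.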